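My reading keeps returning to one idea: evidence that a process has begun flatters its chances of finishing.

Carbon tetrachloride injures the liver once an enzyme activates it. Mice whose blood vessel lining cannot secrete Wnt signals still have some liver cells that stain for that enzyme, yet can escape detectable injury from a single dose. Possibly those cells activate too little.

Similarly, malaria cysts in a mosquito's gut suggest that it will become infectious. In the heat, though, many infections never reach the salivary glands, perhaps because cysts are cleared or fail to burst. Both observations are real, and both leave a further requirement untested.

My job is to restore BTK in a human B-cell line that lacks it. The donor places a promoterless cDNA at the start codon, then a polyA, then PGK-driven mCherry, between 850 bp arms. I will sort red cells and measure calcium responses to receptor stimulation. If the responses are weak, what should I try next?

Red fluorescence is my enzyme stain or gut cyst, and making BTK is the untested requirement. I could be overcounting corrected cells, in which case a stricter sort might just purify failures.

At SH2D1A in T cells, a downstream reporter with its own promoter can light half the cells while the cDNA yields essentially nothing, polyA notwithstanding. Promoter interference is the suggested reason. Some loci tolerate the layout, so for BTK this is only a suspicion.

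I'll stain for BTK and run junction PCR with one primer outside the arm. If integration is frequent but protein is scarce, I'll delete PGK, the intervening polyA and the stop codon, and join BTK to mCherry through P2A. That design works at SH2D1A, and here it should bring the BTK-positive fraction level with the red one.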